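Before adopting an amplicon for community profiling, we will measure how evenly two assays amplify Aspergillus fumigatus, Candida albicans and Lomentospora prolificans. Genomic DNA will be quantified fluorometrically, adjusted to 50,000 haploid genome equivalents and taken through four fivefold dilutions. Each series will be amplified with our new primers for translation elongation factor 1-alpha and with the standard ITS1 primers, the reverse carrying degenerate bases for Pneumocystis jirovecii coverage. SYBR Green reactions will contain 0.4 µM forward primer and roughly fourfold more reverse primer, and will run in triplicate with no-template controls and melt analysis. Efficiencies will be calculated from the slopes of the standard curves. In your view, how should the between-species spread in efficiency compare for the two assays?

The elongation factor 1-alpha assay will probably show the smaller spread in efficiency, although the margin may be modest.

A protein-coding target is constrained in length and sequence, so the three species should present fairly similar templates. ITS1 varies much more in length, GC content and secondary structure, all of which affect copying in each cycle. Ribosomal copy number also varies, but that shifts the intercepts of the standard curves and leaves their slopes alone.

The degenerate ITS1 reverse primer could be an unfair handicap if it left one species short of matching primer. That is unlikely here. The primer binds a conserved ribosomal site, so these three fungi should draw on much the same variants, and the roughly fourfold excess offsets dilution of those variants in the mixture. Any initial mismatch also mainly delays Cq by a constant amount, since later cycles copy products that already carry the primer sequence. The comparison is fair, and a wider ITS1 spread, beyond the uncertainty of the fitted slopes, would favour adopting your new amplicon.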